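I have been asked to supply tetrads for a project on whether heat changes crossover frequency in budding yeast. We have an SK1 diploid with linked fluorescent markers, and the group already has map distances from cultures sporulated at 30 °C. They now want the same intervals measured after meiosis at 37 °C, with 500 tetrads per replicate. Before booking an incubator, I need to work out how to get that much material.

Yield is my first worry, because 37 °C is close to the hottest temperature at which SK1 sporulates, and that ceiling depends on the culture method. In shaken liquid acetate I should expect very few asci, whereas on acetate agar most cells should sporulate. Dropping the temperature or giving a heat pulse would change the question. I will use plates, including for new 30 °C controls, so that temperature is the only difference.

1. I will grow at least three independent colonies overnight, each in 5 mL YPD at 30 °C. I need no acetate pregrowth.
2. I will pellet them gently for two minutes and resuspend each in 450 µL sterile water.
3. I will spread 150 µL per plate on 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar.
4. The plates will stay at their assigned temperatures for ten days. I would need a time course to justify stopping sooner.
5. Using a bent pipette tip, I will scrape a quarter of each lawn into 1 mL water, leave the asci undigested, and score within three days.

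Will that be enough? I will count at least 200 cells twice and calculate efficiency as asci divided by asci plus unsporulated cells. Heat can increase one-spored and two-spored asci, so tetrads get their own tally. If they were a fifth of all cells, I would screen 500 / 0.2 = 2,500 cells.

I also need to confirm 2:2 segregation of each marker, since lost fluorescence can look like a crossover. Dissecting about 24 tetrads per condition will check viability, though only for complete asci.

The evidence for plates comes from very few strains, and the reason they help is unknown. If the group adds another background, I will pilot both methods and choose by tetrad yield.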